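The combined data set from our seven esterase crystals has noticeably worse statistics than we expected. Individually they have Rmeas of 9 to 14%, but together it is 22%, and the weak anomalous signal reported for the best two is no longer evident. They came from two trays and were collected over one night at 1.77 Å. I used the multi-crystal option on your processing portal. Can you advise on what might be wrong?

Most likely the seven crystals are not all isomorphous, or some were indexed differently. Rmeas is corrected for multiplicity, so it should stay near the individual values when equivalent data are combined. I can't see your portal job, so download the log and unmerged files, and first confirm that the 22% refers to the same resolution range.

Check indexing first, because it is the easiest to fix. If your space group allows alternative indexing, as trigonal groups, P4 and P6 do, or two cell edges are nearly equal, each crystal can look fine alone yet disagree with the others. Run dials.cosym, or POINTLESS with your best crystal as the reference. If reindexing brings Rmeas down, that was the problem.

Otherwise, compare cells and pairwise intensity correlations using xia2.multiplex or XSCALE. Cell differences around 1% can spoil a weak anomalous signal, though they don't always, and a split by tray would suggest different hydration or cryoprotection. Merge each cluster separately. If just one or two crystals disagree with all the others, drop them.

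Radiation damage and absorption could also contribute at 1.77 Å. Trim late frames where the relative B factor has changed by more than about 5 to 10 Å², and make sure that absorption correction is on and Friedel mates are kept separate.

For the next run, merge all the compatible crystals, even those with no anomalous signal of their own, and prefer a subset such as the best two only if its low-resolution anomalous correlation is clearly better. Judge by that and CC1/2, since a weak but compatible crystal can raise Rmeas and still help. Sulfur gives only about 0.7 electrons of anomalous scattering here, so small scaling errors can hide it. If the correlation stays low, see whether phenix.scale_and_merge improves it, as it scales the unmerged data locally and weights crystals to preserve anomalous differences. If the best merge still falls short, collect more low-dose 360° sweeps from one tray with identical cryoprotection. Esterases are also usually good candidates for molecular replacement with an AlphaFold model, after which even weak anomalous data can confirm the sulfur positions.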